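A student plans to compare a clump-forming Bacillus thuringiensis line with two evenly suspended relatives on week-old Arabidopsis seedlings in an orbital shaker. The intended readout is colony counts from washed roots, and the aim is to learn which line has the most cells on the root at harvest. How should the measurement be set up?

A washed root holds only what survived handling, and aggregating B. thuringiensis can lose most of its biofilm that way. Thus load = root CFU + shed CFU.

Rinse gently and identically, adding clumps dropped during lifting to the fluid. That fluid also contains free cells, so shed CFU = rinse CFU − culture CFU/ml × carried-over volume. Plate root, rinse and culture, verifying dispersal by microscope.

If the clumping line sheds a much larger share and adding it back changes the order, try ranking on the summed load first.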